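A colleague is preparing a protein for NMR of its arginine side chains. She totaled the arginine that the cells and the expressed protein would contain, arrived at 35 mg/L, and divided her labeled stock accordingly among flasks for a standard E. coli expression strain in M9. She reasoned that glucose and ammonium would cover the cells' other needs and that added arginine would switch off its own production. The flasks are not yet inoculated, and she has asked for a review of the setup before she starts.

**Review.** Her arithmetic is reasonable, but the dose should be more than doubled. Feedback inhibition does not make a biomass estimate sufficient, even in this medium. The labeled fraction traces a sigmoid: it is small up to roughly 40 mg/L, then climbs steeply to more than 85% at 80–120 mg/L. She should expect weak arginine peaks as things stand. Diversion into polyamines might explain the shortfall, but that is unproven.

She should redistribute the same stock into less medium, reaching 80 mg/L of free arginine (about 0.45 mM), or 100–120 mg/L for safety. A compromise at 60 would leave her on the slope. Spermidine and ornithine supplements are too poorly supported to replace the extra label. A hydrochloride needs 1.2 times the weight, while a trifluoroacetate should first be converted by cation exchange with dilute ammonia elution.

The arginine should go in when OD600 reaches about 0.6, with induction half an hour later and roughly three hours of expression at 37 °C.

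To verify the outcome, she needs 1H–13C HSQC spectra of her protein and of a concentrated unlabeled batch. Dividing labeled by reference heights for the natural-abundance methyls and averaging gives s, which accounts for differing concentrations and scans. The corresponding ratio for each arginine Cδ–Hδ peak, around 43.5 and 3.1 ppm, is R. She should discard reference peaks barely above noise and expect β,γ deuteration to move carbon shifts by about −0.2 ppm. The mean of 0.011 × R/s, where 0.011 is natural 13C abundance, estimates incorporation, though lines narrowed by deuterium can exaggerate it.

Laboratories disagree on how well these doses carry over, so she should try one small flask first. Changing strain, cell density, induction length or solvent to D2O calls for a series covering about 40–160 mg/L, a sigmoid fit and selection of the lowest dose on the plateau.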